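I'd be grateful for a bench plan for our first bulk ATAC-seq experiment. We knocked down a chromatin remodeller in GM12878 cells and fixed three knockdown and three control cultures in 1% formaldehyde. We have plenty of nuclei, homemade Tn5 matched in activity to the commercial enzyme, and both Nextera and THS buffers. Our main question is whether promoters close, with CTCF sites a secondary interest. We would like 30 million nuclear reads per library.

The decision that matters most is to tagment at 55 °C. Ordinary protocols specify 37 °C, which gives the better transcription start site (TSS) enrichment in unfixed nuclei. After formaldehyde the ranking reverses, and staying at 37 °C would leave you with only about two thirds of the enrichment available.

Your enzyme is fine. Choose the Nextera buffer, because potassium-containing THS gives different profiles.

1. Resuspend 20,000 permeabilised nuclei in 6.6 µL of PBS containing 0.04% BSA.
2. Mix in 10 µL of 2× Nextera buffer, 2 µL of water, 0.2 µL of 1% digitonin, 0.2 µL of 10% Tween-20 and 1 µL of loaded Tn5.
3. Leave the tubes still in a 55 °C thermocycler for 30 minutes.
4. Add 60 µL of reversal solution (10 mM Tris at pH 8.5, 0.067% SDS and 1.33 mg/mL proteinase K).
5. Shake at 1,000 rpm for 15 hours at 65 °C, then purify the DNA for amplification.

This advice rests on limited data, so begin by taking control nuclei through both temperatures and sequencing them lightly. Read three numbers together. TSS enrichment is the maximum aggregate coverage around start sites over the coverage 2 kb away, and should improve at 55 °C. The mitochondrial fraction will probably rise too. The fraction of nuclear reads in an independent peak set will probably hardly move, so don't take that as failure. Check your target promoters as well, and avoid ranking conditions by sub-nucleosomal fragment share, which is unreliable across protocols.

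For depth, divide 30 million by one minus the mitochondrial fraction. At a plausible fraction of 0.5, you need at least 60 million reads per library.

Enhancer coverage will dip slightly. CTCF sites may benefit, but the direction depends on how they are annotated, so let promoters decide. Treat all six cultures identically, or temperature-driven motif differences could be mistaken for effects of the knockdown.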